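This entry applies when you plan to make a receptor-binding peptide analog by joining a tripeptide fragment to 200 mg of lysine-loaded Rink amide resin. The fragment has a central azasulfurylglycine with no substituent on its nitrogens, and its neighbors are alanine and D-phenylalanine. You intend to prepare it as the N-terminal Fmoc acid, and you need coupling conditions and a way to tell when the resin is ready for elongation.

1. Build the tert-butyl ester with N-terminal Alloc instead. The planned acid can attach mainly its N-terminal residue, leaving most chains two residues short. Evidence is thin and the cause unsettled, but prevention costs less than a lost fragment.
2. Protect the sulfonyl-bound hydrazide nitrogen before any activation. This step matters most, because the failure requires that nitrogen to be unsubstituted. Use Fmoc-OSu (1.3 equivalents) and sodium carbonate (1.5 equivalents) in aqueous dioxane for 1 hour at 0 °C and 18 hours at room temperature. Budget for two columns and losing about a third.
3. Treat with 1:1 TFA/dichloromethane for 1.5 hours to free the acid.
4. Couple with acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each) in DMF for 18 hours, which incorporates the whole fragment. Cap so that leftover amines cannot grow.
5. Cleave a sample for LC-MS. A Kaiser test cannot settle the matter, because the short product also consumes the amine. Release the resin for further work once you see the intact mass.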